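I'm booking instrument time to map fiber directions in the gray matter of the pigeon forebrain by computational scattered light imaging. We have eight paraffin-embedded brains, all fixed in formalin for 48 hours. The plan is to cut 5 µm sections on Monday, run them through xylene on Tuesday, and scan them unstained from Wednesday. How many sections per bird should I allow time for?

Uneven fixation is the usual concern across animals, but yours all had the same treatment. What affects your booking more is that the embedding medium comes out ahead of an optical measurement. A structure scatters according to how its refractive index differs from its surroundings, so changing those surroundings can erase a weak signal in every replicate alike.

Tuesday is that step. In the brain tissue examined so far, sections in paraffin give orientations in both white and gray matter, probably because wax improves contrast. Dewaxing leaves only white matter readable, and staining recovers just part of the rest. The evidence is slim, so for pigeon this is a suspicion, but you could spend the week collecting noise and call the forebrain disordered.

Schedule scanning before xylene, and let a pilot set the numbers. Dry three adjacent sections below the wax's melting point and image them still waxed, at about 45° illumination, in 10–15° steps around the circle. Set the exposure on those slides and hold it constant. Then dewax one and rescan it with the exposure reset. If the suspicion holds, its gray matter peak pairs should fade. Choose your sections per bird from how closely the three scans in wax agree.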